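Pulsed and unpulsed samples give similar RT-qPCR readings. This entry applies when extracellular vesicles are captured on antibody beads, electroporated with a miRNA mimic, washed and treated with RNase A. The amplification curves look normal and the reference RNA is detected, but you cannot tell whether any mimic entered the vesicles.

Most people first add RNase or washes. Neither helps much, because bead-adsorbed mimic partly resists both and masks loading, while repeated washing loses vesicles.

Prevent the adsorption instead. Before introducing cargo, incubate the beads and their captured vesicles for 5 minutes in 25 µg/mL poly(A) carrier RNA, and leave it in. Check that the unpulsed reading drops. Then compare 0, 1 and 3 kV/cm, since the customary 1 kV/cm may load less than 3. Treat these settings as starting points, as they have not been widely tested.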